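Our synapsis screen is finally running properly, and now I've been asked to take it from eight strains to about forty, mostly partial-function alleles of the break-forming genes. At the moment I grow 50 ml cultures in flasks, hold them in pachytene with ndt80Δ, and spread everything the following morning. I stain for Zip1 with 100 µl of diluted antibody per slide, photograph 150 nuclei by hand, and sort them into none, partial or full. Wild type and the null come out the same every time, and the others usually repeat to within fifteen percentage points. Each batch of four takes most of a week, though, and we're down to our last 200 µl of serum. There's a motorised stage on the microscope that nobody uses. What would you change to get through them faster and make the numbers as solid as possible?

I'd drop the overnight ndt80Δ arrest before scaling up. Long arrest lets some weak alleles synapse far more than they normally would, probably because breaks keep forming, while others barely respond. Your ranking could therefore be repeatable but wrong, and neither wild type nor the null would reveal it. The size of the bias depends on your conditions, so compare your original eight with NDT80 versions.

1. Use NDT80 strains, with a short time course for each to find when Red1-positive nuclei and synapsis peak. In SK1 at 30°C, try hourly from three to seven hours. Co-stain for Red1 and score only positive nuclei, so that cells outside prophase aren't scored as "none".

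2. Secure the serum. Titrate it on wild-type spreads and use 20 to 25 µl under a coverslip in a humid chamber. Forty strains in triplicate with controls and time courses is about 340 slides, or 85 µl of serum at 1:100. Freeze small aliquots.

3. Try 5 ml cultures in well-aerated tubes or small flasks at the same cell density, aiming for twelve strains per batch. Poor aeration reduces meiotic entry, so compare them with your usual flasks first. Spare spreads can wait at −80°C for staining together.

4. Put the motorised stage to work, with tiled fields, autofocus on DAPI and fixed exposures. Selecting nuclei automatically also removes the temptation to pick attractive ones.

5. Measure total Zip1 track length per nucleus in Fiji or CellProfiler, since "partial" will hide differences between your alleles. Record polycomplexes separately so they don't count as synapsis. Check the pipeline against your existing images, scored blind.

6. Run three independent cultures per strain on different days, treating the culture as the replicate. Counting 150 nuclei already carries up to eight points of sampling error either way, and imaging more will reduce that, but only replicates address variation between cultures.

7. Include wild type, the null and one intermediate allele in every batch, because the extremes can stay constant while the middle drifts. Fix the temperature, and check that the ranking holds at neighbouring time points.

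Keep arrest as a separate test of whether an allele can synapse given extra time.

Pilot all this on your original eight strains. If automated scoring struggles, keep the automated imaging and classify shuffled, coded images by eye.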